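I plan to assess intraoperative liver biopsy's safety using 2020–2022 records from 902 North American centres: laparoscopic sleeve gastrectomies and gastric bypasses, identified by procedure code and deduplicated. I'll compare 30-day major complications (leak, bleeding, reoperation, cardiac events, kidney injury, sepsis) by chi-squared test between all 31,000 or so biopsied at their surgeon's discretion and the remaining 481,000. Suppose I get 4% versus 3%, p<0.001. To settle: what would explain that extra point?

Chance is an unlikely explanation, but surgeons choose whom to biopsy, often because the liver looks fatty, enlarged or cirrhotic, or the patient has diabetes. These patients already face more complications. Biopsy may also be commoner during bypass, which carries more risk than sleeve gastrectomy.

Could that produce a whole point? As an illustration, suppose that high-risk patients have a 7% complication rate and others 2%. If they make up 40% of the biopsied group and 20% of the rest, I get exactly 4% versus 3% with a harmless biopsy. That imbalance is plausible, and a large sample does nothing to remove it.

I should match or adjust for procedure, diabetes, BMI, age, other illness and, where recorded, liver disease and centre. Bleeding deserves separate analysis because a biopsy could directly cause it, although cirrhosis could too.

The extra point, about 310 patients, could come partly or entirely from who was selected, and this comparison cannot attribute it to the biopsy.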